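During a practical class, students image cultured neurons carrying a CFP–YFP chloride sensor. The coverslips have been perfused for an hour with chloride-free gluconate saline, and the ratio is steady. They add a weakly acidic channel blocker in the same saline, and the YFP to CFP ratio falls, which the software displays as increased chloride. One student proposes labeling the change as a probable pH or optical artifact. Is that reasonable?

YFP dims when either chloride or protons increase. Passive chloride tends toward [Cl]out × 10^(Vm/59) at room temperature, where Vm is membrane potential in millivolts. In ordinary saline, a depolarizing blocker raises that value and can cause real entry through other pathways, which would call for chloride substitution and a voltage measurement.

Here [Cl]out is zero, so the product is zero at every voltage. No depolarization can bring in chloride that the bath does not contain. The student's label is reasonable, and acidification is plausible for a weak acid.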